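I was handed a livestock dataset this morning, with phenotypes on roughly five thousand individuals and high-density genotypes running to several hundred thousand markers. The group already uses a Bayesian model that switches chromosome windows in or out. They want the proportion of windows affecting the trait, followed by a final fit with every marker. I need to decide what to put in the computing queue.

The proportion of windows containing causal loci is the same however densely we genotype. That helps me, because with markers so far in excess of records, a single effect variance could make practically every window look active. Per-window variances would just hand back my initial guess. I'll queue a single-variance run on about 50,000 regularly spaced markers, starting at both 0.04 and 0.4. If those agree well short of one, I'll freeze their posterior mean for the dense fit. The evidence is slim, so I'll also try recovering a simulated proportion.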